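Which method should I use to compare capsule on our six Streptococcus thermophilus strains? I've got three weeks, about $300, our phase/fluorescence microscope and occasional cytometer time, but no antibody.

I'd use India ink negative staining under phase contrast and measure capsule width. It needs no antibody, works regardless of sugar composition and should cost well under $100.

Grow all six strains to the same phase in M17 with 1 to 2% lactose at 42°C. Mix about 5 µL each of culture and ink, press under a coverslip to make a thin film, and photograph at 100x with oil. Capsule appears as a clear zone against the ink. Keep the mounts wet, since drying creates false halos, and include a known capsule-negative strain if possible, because phase optics add their own halo.

Spend the first week practicing, the second imaging three independent cultures per strain, and the third analyzing coded images in Fiji. Measure across about 50 chains per culture, subtract cell width from total width and halve it. Report thickness and percentage encapsulated, treating cultures as your replicates.

If the halos are hard to see, try Maneval's stain for a clearer yes or no. A fluorescent lectin can reveal thin capsules, but binding depends on composition and chain length distorts flow measurements, so I'd skip the cytometer. If your real interest is yogurt texture, also test ropiness in milk, since ink misses released polysaccharide.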